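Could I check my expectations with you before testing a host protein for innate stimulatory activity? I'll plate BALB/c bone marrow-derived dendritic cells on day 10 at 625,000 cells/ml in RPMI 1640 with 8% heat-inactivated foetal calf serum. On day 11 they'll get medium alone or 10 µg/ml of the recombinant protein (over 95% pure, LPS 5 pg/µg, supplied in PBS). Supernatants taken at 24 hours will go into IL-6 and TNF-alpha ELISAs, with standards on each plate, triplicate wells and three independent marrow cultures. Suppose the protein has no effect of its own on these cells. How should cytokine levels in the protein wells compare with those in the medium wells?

I'd expect the protein wells to read higher, even with an inert protein. Let me work through the endotoxin: 5 pg/µg at 10 µg/ml gives 50 pg/ml LPS, roughly 0.5 EU/ml, which the medium wells don't get. That sounds small, but these dendritic cells can respond to tens of picograms per millilitre, particularly in serum. So IL-6 will probably rise, and TNF-alpha may too, by an amount that depends on the LPS's potency. The 95% purity doesn't help, since it only describes protein content. I'd add a 50 pg/ml LPS control, test both it and the protein with polymyxin B, and ideally get the contamination below about 0.1 pg/µg.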